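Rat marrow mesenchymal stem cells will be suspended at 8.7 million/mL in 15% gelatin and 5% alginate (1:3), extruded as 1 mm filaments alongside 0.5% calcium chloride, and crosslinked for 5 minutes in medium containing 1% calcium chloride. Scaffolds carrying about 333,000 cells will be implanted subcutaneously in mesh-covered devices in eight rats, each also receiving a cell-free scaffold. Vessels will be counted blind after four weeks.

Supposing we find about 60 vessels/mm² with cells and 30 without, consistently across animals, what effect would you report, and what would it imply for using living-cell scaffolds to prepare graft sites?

A vessel count records vascular profiles in the tissue, whatever induced them. Surgery, mesh, gelatin and alginate can all provoke ingrowth, but these are shared by both implants in each rat. If the cells contributed nothing, both scaffolds should give about 30 vessels/mm².

One concern is that crosslinking kills the cells before implantation. A 1% calcium chloride bath is roughly 70–90 mM, depending on the hydrate, and adds roughly 200 mOsm to the medium. This is a real stress, but five minutes at that concentration is ordinary for alginate encapsulation and generally leaves most cells viable. It would take extensive killing to make these effectively dead-cell scaffolds, which is unlikely.

Cells dying later could also attract macrophages and stimulate vessels. However, 1 mm filaments have a maximum diffusion distance of about 0.5 mm, so some central loss is more plausible than immediate wholesale death, and surviving hypoxic stromal cells release angiogenic factors. A killed-cell comparison would separate these mechanisms, but is not needed to establish the benefit of loading cells over omitting them.

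The effect to report is an approximate doubling of vessel density at four weeks, a paired increase of about 30 vessels/mm² across eight rats. This supports using living-cell scaffolds to prevascularise subcutaneous graft sites, most plausibly through signals that recruit host vessels. Whether the extra vessels improve perfusion and graft survival would be the next experiment.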